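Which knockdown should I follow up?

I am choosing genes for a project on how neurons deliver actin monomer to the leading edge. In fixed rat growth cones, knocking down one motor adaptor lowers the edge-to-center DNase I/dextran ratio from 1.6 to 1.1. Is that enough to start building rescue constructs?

Not yet. DNase I stains mitochondria and pointed ends too, so central mitochondrial accumulation could flatten your ratio without any monomer moving.

For both control and knockdown, permeabilize live sister cultures for 3–5 minutes (1% Triton X-100 in isosmotic stabilizing buffer, with 10 µM each of phalloidin and taxol). Wash, fix, and stain and image as usual. Per region, compute f = extracted/fixed-first mean DNase I intensity, without dextran.

Compare conditions using both the plain regional ratios and ratio × (1 − f), an unvalidated correction. If higher central f explains the drop, hold off on cloning.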